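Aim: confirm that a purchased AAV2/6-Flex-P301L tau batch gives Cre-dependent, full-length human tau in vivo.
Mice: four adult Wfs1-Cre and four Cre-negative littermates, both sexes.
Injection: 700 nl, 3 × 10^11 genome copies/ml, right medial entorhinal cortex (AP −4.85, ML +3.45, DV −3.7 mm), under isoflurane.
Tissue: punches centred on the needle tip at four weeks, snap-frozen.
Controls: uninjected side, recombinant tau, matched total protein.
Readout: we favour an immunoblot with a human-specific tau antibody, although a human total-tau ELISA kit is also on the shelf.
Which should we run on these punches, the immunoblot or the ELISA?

A strong ELISA signal confined to the injected side of Cre-positive mice would show Cre-dependent human tau, but a truncated product retaining the kit's two epitopes would give the same reading. With a purchased batch, an incomplete or rearranged insert is among the things being tested, and a total-tau number cannot reveal it. A blot reports size against the recombinant standard.

What else could give a band in about the right place? Endogenous mouse tau should not be recognised by a human-specific antibody, and any cross-reaction would appear on the uninjected side. Mouse immunoglobulin heavy chain runs near tau and could be picked up by an anti-mouse secondary, especially around a needle wound, but the injected Cre-negative littermates have the same wound. They would also expose expression from vector that had recombined during production. Phosphorylation may slow tau relative to the recombinant protein, though a modest upward shift would not resemble a substantial truncation.

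An empty blot is where the ELISA's sensitivity tempts me. The dose is about 2 × 10^8 genome copies, and only the Wfs1-positive cells in each punch should express, so the signal could be modest. Still, the punches are centred on the delivery site, four weeks is a reasonable time for AAV expression, and virally expressed tau is ordinarily within reach of a blot. The recombinant lane would identify failed transfer or detection, and four Cre-positive animals make one missed injection tolerable. Blank Cre-negative lanes would not exclude trace leakage, but beside clear Cre-positive bands at matched loading they would support Cre dependence at the level this batch check requires. Even if the ELISA detected something the blot missed, it would leave the length of that product unknown, so the batch would remain unconfirmed.

Only one of the two assays can answer both parts of the aim, and the controls it needs are already included. Run the immunoblot with the human-specific antibody, as planned.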